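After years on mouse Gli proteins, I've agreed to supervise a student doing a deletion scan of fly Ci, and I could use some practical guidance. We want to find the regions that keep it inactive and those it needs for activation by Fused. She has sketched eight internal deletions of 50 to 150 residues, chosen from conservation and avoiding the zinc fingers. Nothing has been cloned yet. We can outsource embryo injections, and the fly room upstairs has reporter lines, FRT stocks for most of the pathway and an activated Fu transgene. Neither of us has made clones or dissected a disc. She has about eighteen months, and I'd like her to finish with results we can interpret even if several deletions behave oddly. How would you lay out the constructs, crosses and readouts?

I'd make the deletions in a genomic ci rescue construct, integrate them all at one third chromosome attP site, and test them in a ci null background such as ci94. Overexpressed Ci can swamp Cos2 and Su(fu), hiding the regulation you want. Ask Daniel Kalderon's lab about genomic constructs and stocks. CRISPR alleles give more faithful expression, but I'd reserve them for the best hits because ci is on the awkward fourth chromosome.

Include wild type and a processing-resistant PKA site mutant. Check her deletions against the Su(fu) and Cos2 binding regions, phosphorylation clusters (including the Fu sites S218, S286/T294, S1230 and S1382), CBP binding region and splice junctions. One deletion can both relieve inhibition and remove activating sites. Also preserve the 2A1 antibody epitope or tag every construct identically.

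- In months 1 to 5, clone, inject and balance, while she learns dissection and clone induction on existing stocks. Start building the tester stocks immediately, as they are the likeliest delay.
- In months 6 to 9, score rescue and stain wing discs for ptc-lacZ, full-length Ci and En. Ectopic anterior reporter suggests lost inhibition, while a weak stripe or loss of anterior En suggests poor activation.
- In months 10 to 15, test informative deletions with and without activated Fu in both smo and smo cos2 MARCM clones. Both remove Hedgehog input, and losing Cos2 also blocks processing. She needs both because, without Cos2, Fu may fail to stimulate or even inhibit a deletion lacking some Fu sites, though it responds well with Cos2 present. The two genes are on opposite arms, so ask upstairs for a stock with a smo rescue transgene on the FRT arm. Keep the last three months for repeats.

Raise crosses at 25°C, heat shock first to second instar larvae for an hour at 37°C, and dissect three to four days later. Aim for ten discs per genotype across two crosses, with wild type stained alongside.

For odd deletions, removing Su(fu) helps distinguish a protein that cannot be released from one that cannot activate transcription. Before calling one unresponsive, compare its stripe with and without Fu kinase activity, and confirm any role for lost sites with point mutants. Dominant activators may kill transformants, so keep a conditional version as a fallback. A quick S2 reporter assay during cloning will flag dead constructs and give her an independent dataset.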